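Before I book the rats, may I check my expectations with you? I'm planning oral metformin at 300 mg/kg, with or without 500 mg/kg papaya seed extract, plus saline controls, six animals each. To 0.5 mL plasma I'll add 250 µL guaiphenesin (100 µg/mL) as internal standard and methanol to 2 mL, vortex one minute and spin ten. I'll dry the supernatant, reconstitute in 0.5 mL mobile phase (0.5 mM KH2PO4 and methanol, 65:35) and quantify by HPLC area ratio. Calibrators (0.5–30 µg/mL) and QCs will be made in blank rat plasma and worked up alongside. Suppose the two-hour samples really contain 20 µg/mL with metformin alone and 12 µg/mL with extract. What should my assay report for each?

I'll follow the amounts through the workup. Half a millilitre of plasma at 20 µg/mL contains 10 µg of metformin, and at 12 µg/mL it contains 6 µg. Each tube receives 25 µg of guaiphenesin and about 1.25 mL of methanol, enough to precipitate most of the protein. Drying and reconstituting in 0.5 mL restores the original volume, so complete recovery would give 20 or 12 µg/mL of drug alongside 50 µg/mL of internal standard.

My first concern is that guaiphenesin is neutral while metformin is a very polar cation, so they may not be recovered equally. However, the calibrators are in rat plasma and undergo the same steps. If metformin recovery were, say, 80%, that loss would be built into the calibration slope and cancel. A bias would require different recovery in study samples, and faking this gap would take a 40% selective loss in the extract group. Metformin is stable, nonvolatile and barely protein-bound, so I see no plausible route to that.

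My other concern is that metformin elutes early on an ordinary reversed-phase column, and this dilute phosphate provides little buffering, so a plasma or extract component might overlap it. The saline samples and QCs will expose ordinary plasma interference or drifting retention. An extract-derived compound would escape those checks, but it would have to circulate, co-elute and absorb like roughly 1 µg/mL of metformin to shift the lower result by even 8%. Distorting the large internal standard peak would likewise take a substantial interferent. Nothing here makes either likely.

I would expect the assay to report about 20 µg/mL for metformin alone and 12 µg/mL with extract, a 40% lower concentration at two hours. Both lie within your calibration range, and no dilution or recovery correction is needed because the calibrators were processed identically.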